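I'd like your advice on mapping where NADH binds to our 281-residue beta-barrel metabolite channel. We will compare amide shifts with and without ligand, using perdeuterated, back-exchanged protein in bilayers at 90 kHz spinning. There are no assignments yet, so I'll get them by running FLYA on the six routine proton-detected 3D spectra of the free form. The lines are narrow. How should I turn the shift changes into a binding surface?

Six routine spectra of a barrel this size can leave FLYA with confident assignments for only about a quarter of the residues, even with narrow lines. Much of your binding site could therefore show up as moving peaks that you cannot name.

1. Plan one additional pair on the free form: (H)COCANH and (H)(CO)CACONH in 4D, or (H)N(CO)(CA)NH and (H)N(CA)(CO)NH in 3D. Aim for about half the sequence, and expect much less from any further experiments.
2. Your channel may behave differently, so inspect the six-spectrum result first if you can. Competing neighbors call for the pair, whereas weak linking peaks call for trying better sensitivity first. If time must be fixed beforehand, include the pair.
3. Verify the assignments in the spectra, then record (H)CANH with ligand under matched conditions.
4. Calculate Δδ = √[ΔδH² + (0.14 ΔδN)²] for each assigned amide.
5. Color the structure as perturbed, unperturbed or unassigned, so that gaps are not read as unaffected regions.

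Take spatial clusters of perturbed residues as your candidate binding surface.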